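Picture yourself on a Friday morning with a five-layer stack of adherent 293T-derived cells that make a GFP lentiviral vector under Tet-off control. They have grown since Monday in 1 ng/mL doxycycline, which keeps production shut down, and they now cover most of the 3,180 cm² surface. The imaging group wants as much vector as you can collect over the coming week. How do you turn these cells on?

You drain the stack gently, slowly add about 650 mL of warm, doxycycline-free complete medium straight away, level the layers, and put it back. You do not rinse.

Many of you will want to, since the drug is the brake. But work out what remains. Multiply the starting concentration by the retained volume, then divide by retained plus fresh volume. If 10 mL stays behind, that is 1 × 10/660, or about 0.015 ng/mL, leaving aside drug inside the cells. Tomorrow you discard that medium and refeed, diluting it again. From 48 hours you collect and refeed daily, until the cells are coming off substantially.

What would a rinse cost you? It tends to make the week's total smaller and less predictable, probably because these cells grip weakly and every pair of hands loosens them differently. It may give you a handsome early titer, so judge by the total: sum titer times volume over all harvests, and divide by area.

The evidence is too narrow to promise a particular gain. With another line or far more doxycycline, try both ways in replicate.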